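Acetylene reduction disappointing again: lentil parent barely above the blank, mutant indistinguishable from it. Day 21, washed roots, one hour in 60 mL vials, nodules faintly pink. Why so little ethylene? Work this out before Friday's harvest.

My best bet is that the parent is barely fixing, since good nodules should be distinctly pink to red inside. Day 21 may be early, the strain may suit lentil poorly, or nitrate may be holding the nodules back. Washing probably cuts what little activity there is, because a water film restricts oxygen entry. Until the parent gives a clear signal, this says nothing about the mutant.

Before Friday, I'll slice a few parent nodules and compare shoots with uninoculated plants, if I have any. Pale interiors and yellow shoots would point to the strain, while pale nodules on lush plants would suggest nitrogen in the feed or remaining seed reserves. I'll confirm that the inoculant is proven on lentil, since a pea strain can nodulate it yet fix poorly, and keep nitrate at or below 0.5 mM.

I can check the assay in an afternoon. A dilute ethylene standard will test GC sensitivity, and a spiked vial left for an hour will reveal leaks. Then I'll compare washed parent roots with roots simply shaken clean, assayed immediately in 10% acetylene at 22 to 25 °C and sampled at 20, 40 and 60 minutes. A small root in 60 mL is also a lot of dilution, so I'll use 20 mL vials for roughly three times the concentration. I need an acetylene-only blank, since contaminating ethylene can bury a weak signal, and ideally any legume with red nodules as a positive control.

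If unwashed roots give a steady rise well above the blank, Friday goes ahead that way, a few hours into the light period, with rates expressed per plant and per nodule mass. If only the positive control works, I'll hold the plants until days 28 to 35. If the nodules are still pale then, I'll resow with a commercial lentil inoculant alongside my strain, and take shoot dry weight and nitrogen content as a backup measure.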